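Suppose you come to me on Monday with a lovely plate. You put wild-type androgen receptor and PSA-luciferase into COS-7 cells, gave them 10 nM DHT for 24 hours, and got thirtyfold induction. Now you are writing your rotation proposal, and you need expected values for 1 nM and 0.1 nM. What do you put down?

Put down one- to twofold for 1 nM, and no induction for 0.1. Many of you wanted twentyfold for the first, because DHT binds so tightly. But you're measuring transcription, and the promoter has a large say in how much hormone that takes. PSA can go from nearly off to strongly on between 1 and 10 nM, while a simple tandem-element reporter is already working well at 1. Labs don't all agree on this, so run the two side by side at all three doses, with vehicle, before trusting your forecast.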